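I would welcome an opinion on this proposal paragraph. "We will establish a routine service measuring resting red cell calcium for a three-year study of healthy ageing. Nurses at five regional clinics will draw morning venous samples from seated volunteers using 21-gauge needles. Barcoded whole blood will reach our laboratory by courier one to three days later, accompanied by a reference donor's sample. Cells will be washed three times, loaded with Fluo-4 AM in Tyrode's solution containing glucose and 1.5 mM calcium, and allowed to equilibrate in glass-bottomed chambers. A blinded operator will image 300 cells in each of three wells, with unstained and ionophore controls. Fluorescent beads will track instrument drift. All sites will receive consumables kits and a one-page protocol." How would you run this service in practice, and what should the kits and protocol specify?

Resting red cell calcium reflects a balance between inward leak and an ATP-driven pump, so I first picture what happens to that balance in the courier's box. The paragraph specifies neither anticoagulant nor temperature. At ambient temperature, whole blood can exhaust its glucose within roughly a day, after which ATP falls and calcium can accumulate. Washing into glucose-containing Tyrode's may restore some pumping, but cannot reliably reverse dehydration or membrane damage.

The tube matters too. EDTA and citrate chelate external calcium, so cells would spend days deprived of it before meeting 1.5 mM calcium again. Citrate-dextrose preserves metabolism, but the reading could then reflect calcium re-entry. Heparin retains physiological calcium, although it supplies no fuel. Chilling conserves glucose while also slowing the pump and disturbing cation gradients. I therefore favour chilled heparinised blood, but would not assume it stays equivalent to fresh blood.

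Would the reference donor rescue the comparison? That sample can flag a bad shipment, but it deteriorates too, and older volunteers' cells may tolerate storage differently. Storage sensitivity could then masquerade as an ageing effect. I worry less about collection shear with 21-gauge needles, or about imaging, given the beads and controls. Haemoglobin attenuates Fluo-4 fluorescence, but the dye remains suitable for relative measurements.

I am fairly sure transport is the main risk, though unsure how much delay is tolerable, so I would add two things. First, I would standardise collection and shipping: kits should contain identical gel-free lithium heparin tubes, an insulated 2 to 8°C shipper and a temperature logger, while the protocol should require full tubes, gentle inversion, recorded draw times, no contact with frozen packs and same-day dispatch. Second, before launch, I would compare fresh blood from younger and older donors with aliquots shipped for one, two and three days, and use that comparison to set the rejection limit. If even one day distorts the readings, volunteers should be bled where their cells can be measured within hours.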